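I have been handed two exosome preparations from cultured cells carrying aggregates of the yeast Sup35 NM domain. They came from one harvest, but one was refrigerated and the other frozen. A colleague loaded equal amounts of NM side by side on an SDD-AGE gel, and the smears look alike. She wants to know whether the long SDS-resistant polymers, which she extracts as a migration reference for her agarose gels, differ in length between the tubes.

My first thought is to ask what matching smears could hide. SDD-AGE destroys detergent-sensitive assemblies and separates small oligomers poorly. If she were trying to explain a difference in seeding, those species could matter. I would then fix the intact exosomes with mild glutaraldehyde before SDS-PAGE, alongside exosomes carrying only soluble NM.

But her question concerns only the long polymers that survive SDS, and she will use them on this same kind of gel. Unseen dimers or trimers cannot change that answer. Cross-linking would not help either, because her polymers would sit unresolved at the top of a polyacrylamide gel. SDD-AGE is the right assay.

I will therefore read the blot as usual. I need to check that transfer was even and the exposure is unsaturated, subtract background, and plot signal against distance from the well. Then I will compare the peak position and spread of each smear, and repeat with fresh aliquots. If the profiles still overlap, I will report no detectable difference in the length of the SDS-resistant polymers.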